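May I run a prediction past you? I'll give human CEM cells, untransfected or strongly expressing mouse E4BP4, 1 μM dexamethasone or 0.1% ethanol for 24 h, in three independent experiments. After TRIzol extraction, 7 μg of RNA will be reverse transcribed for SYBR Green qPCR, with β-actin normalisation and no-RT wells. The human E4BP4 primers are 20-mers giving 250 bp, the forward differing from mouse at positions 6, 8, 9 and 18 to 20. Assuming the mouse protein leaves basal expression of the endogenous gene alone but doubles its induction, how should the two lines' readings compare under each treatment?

I'll start with what a cell experiences. Dexamethasone enters within minutes, the receptor moves to the nucleus, and endogenous E4BP4 RNA rises over the following hours. The steroid remains present, so induction should persist at 24 h. A sensitive cell is by then heading towards apoptosis, perhaps sooner with extra E4BP4, and I wonder whether that could distort the β-actin reference. It would take about a twofold difference between lines to mimic or cancel the effect. CEM death mostly comes after the first day, however, and a brief spin followed by TRIzol leaves little time for change, so I expect largely intact, induced cells at harvest.

Next I follow the abundant mouse transcript into the PCR. If it amplified, it would raise the transfected line's baseline and compress its apparent induction, and no-RT wells wouldn't reveal that. But the forward primer meets six mismatches on mouse cDNA, including all three bases at its 3′ end. It will bind poorly, and ordinary Taq cannot trim that unpaired end. Even a roughly thousandfold excess should contribute very little, while the reverse primer alone could only copy it linearly. The 7 μg RNA input is high for some reverse transcription reactions, but equal loading in a suitably scaled reaction gives me no reason to expect a difference between lines.

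I therefore expect the two lines to give about the same normalised human E4BP4 reading in ethanol. Both should rise with dexamethasone, with the mouse-expressing line reaching about twice the untransfected level. If untransfected cells go from 1 to F, the transfected cells should go from about 1 to 2F, which means a ΔCt about one cycle lower under dexamethasone and no shift under ethanol.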